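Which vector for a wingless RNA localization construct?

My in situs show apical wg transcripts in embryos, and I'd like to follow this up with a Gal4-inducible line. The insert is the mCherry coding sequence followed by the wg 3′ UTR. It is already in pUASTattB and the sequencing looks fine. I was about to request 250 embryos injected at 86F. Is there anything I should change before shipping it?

Check what the insert translates into. Yours makes only mCherry, so ship it as planned. Trouble arises when pUASTattB encodes an active ligand such as untagged Wg, which can kill injected flies without Gal4, probably through promoter leak. For that, you would start with a gypsy-insulated backbone, although labs' experiences are mixed and some get Wg lines without one. The UTR supplies no Wg protein, so that risk is absent. Compare survival and founder counts with a harmless control, as usual, and confirm expression with your driver.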